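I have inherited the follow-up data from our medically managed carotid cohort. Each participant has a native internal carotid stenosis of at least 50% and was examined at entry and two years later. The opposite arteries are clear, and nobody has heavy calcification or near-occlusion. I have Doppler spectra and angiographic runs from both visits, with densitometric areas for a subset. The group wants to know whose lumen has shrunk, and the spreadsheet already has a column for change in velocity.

Calling every velocity rise a loss of lumen would mislabel plaques that have merely grown along the artery. I would have expected added length to slow the jet through resistance, but in patients, longer stenoses tend to run faster at a given area. I therefore need a fresh length at each visit.

First, I will extract the highest peak-systolic and end-diastolic velocities, PSV and EDV, in m/s. Then I will measure L in millimetres on a diastolic frame, choosing the projection where the lesion looks longest and including the whole narrowing.

For each visit, I will estimate area in mm² twice:

A = 0.31 × L/(PSV − 2.02)

A = 0.12 × L/(EDV − 0.63)

Suppose a plaque extends from 12 to 18 mm while PSV climbs from 2.76 to 3.14. The spreadsheet would suggest tightening, yet both visits give about 5 mm².

If the two formulas disagree markedly, I will remeasure. They need PSV above 2.02 and EDV above 0.63 respectively and are unstable close to those values, so I expect to lose a quarter or more of the lesions. I will reject areas larger than the normal distal lumen and flag lengths under roughly 7 mm, where no length effect is evident.

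Other laboratories have had mixed results, so our densitometry subset matters. I will refit velocity against L/A there, keeping angiographic lengths, and retest the cutoff. I will not pad the subset with circular areas calculated from diameters, which can be almost half the true size. Holding out patients with both their visits, I will check that the model outperforms velocity alone and that its errors do not drift with length.

Each area is rough, and the difference between two is rougher. I will report small changes as uncertain, and nobody's treatment should turn on this calculation alone.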